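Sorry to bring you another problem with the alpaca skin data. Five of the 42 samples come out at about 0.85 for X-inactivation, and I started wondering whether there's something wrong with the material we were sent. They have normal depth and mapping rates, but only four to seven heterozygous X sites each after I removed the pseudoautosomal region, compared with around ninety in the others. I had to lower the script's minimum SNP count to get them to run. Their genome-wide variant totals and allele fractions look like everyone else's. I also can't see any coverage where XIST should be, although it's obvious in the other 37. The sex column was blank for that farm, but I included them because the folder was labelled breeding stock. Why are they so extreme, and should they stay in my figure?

Those five are almost certainly males, and the material sounds fine. A single X explains both the absent XIST and the near absence of heterozygous sites, and breeding stock can include studs. The few remaining sites are probably mismapped reads or calling errors, whose lopsided counts produce the 0.85.

- Leave them out of the figure, since XY males have no X-inactivation ratio to measure in skin.
- Confirm by checking Y genes such as DDX3Y and EIF2S3Y, and ask the farm for its records. If your reference lacks a Y, map to camelid Y transcripts.
- Restore the original SNP minimum and add a sex check to the script.

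If any lacks Y expression and is recorded as female, consider XO, which you would also exclude. Report 37 females and give the reason for the five exclusions.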